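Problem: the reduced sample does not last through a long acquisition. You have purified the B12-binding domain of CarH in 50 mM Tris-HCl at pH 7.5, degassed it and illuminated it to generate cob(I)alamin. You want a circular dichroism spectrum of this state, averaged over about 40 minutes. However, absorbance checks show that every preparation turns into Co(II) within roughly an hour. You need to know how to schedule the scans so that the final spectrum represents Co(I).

Change the buffer before you shorten the scans. Without oxygen, CarH-bound Co(I) becomes Co(II) faster in Tris than in phosphate. A schedule built around the present hour would sacrifice signal to a limit you can probably extend. Consistent preparations give no warning, because they all share the same buffer.

1. Move the protein into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised recipe. Use thorough desalting or dialysis, since a tenfold dilution leaves 5 mM Tris.
2. Keep a portion in Tris and run the two together, with the same pH, ionic strength, temperature, degassing and illumination.
3. Record the fall at 388 nm and the rise at 475 nm. If the traces are exponential, fit A(t) = A∞ + ΔA·exp(−kt). The half-life is ln(2)/k.
4. If the rates differ, add increasing amounts of Tris to phosphate samples. A rate that climbs with the dose implicates the Tris.
5. Freeze portions at intervals for EPR. Co(I) is silent, and a Co(II) signal should appear as the 388 nm band fades.
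6. Check the product before resealing anything. Oxygenated buffer takes Co(I) to Co(III) in about a millisecond, and air turns Co(II) into a superoxo species and then Co(III), which absorbs at 352–359 nm. Persistent Co(II) argues against a substantial leak, though trace oxygen remains possible.
7. Schedule the scans from the phosphate rate. To retain 90% of the starting Co(I), finish within about 0.1/k of illumination, using fresh samples if necessary. Record the buffer, concentration, pH and temperature with the spectrum.

The evidence is limited to two buffers and two forms of CarH, and Tris might act directly, through impurities or through the protein. Measure your own gain, and regard it as a lower bound on what the protein can sustain. Phosphate will not protect an aerated sample.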